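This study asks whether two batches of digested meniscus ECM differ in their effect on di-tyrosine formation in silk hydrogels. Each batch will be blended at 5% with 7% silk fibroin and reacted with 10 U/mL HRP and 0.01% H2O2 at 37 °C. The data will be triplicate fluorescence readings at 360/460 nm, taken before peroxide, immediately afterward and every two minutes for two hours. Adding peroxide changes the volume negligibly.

**Controls.** Each batch will also run alone at 5% with both reagents, alongside silk alone and HRP-free ECM drift wells. Reacting ECM can lose background fluorescence for about ten minutes, increasingly so with more peroxide. Starting baselines and no-peroxide controls miss this loss, so conventionally corrected ECM curves can turn negative.

**Calculations.** We will subtract the pre-peroxide reading, F(0), from silk and blend wells to obtain S(t) and B(t). For each batch, the minimum of the mean ECM-only trace will define tmin. We will report E(t) = F(t) − F(tmin) from that time onward, and D = F(0) − F(tmin) separately. Because evidence on the dip is narrow, its timing will not be assumed, and a batch without one will receive ordinary subtraction.

**Comparison.** Each B(t) will be plotted beside S(t) + E(t) without presuming additivity. Any excess could reflect either reduced background loss or additional silk–ECM crosslinks.

**Robustness.** The loss within blends is unknown, so a batch difference will count as unresolved if adding each batch's D to its plateau alters the conclusion. Gelation will be confirmed independently.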